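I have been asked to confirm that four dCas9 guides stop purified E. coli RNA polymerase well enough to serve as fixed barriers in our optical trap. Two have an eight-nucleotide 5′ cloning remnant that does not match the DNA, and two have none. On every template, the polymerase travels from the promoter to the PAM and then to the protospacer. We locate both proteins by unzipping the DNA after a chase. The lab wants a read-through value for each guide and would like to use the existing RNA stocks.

Do those remnants matter? An unpaired 5′ tail weakens dCas9 when polymerase arrives from the PAM-distal side, rezipping the bubble toward the PAM. The tail probably helps the RNA begin to separate from the DNA. In that arrangement I would remove it, or strengthen the block with an extension that pairs with the displaced strand.

Here, though, polymerase reaches the PAM first, so it does not attack the end of the hybrid that carries the tail. I can use the existing stocks and expect read-through near zero for all four.

First, I will stall polymerase, bind dCas9 and wash out free protein. In each chamber, I will unzip a sample of tethers to get the starting fractions with both proteins (B), polymerase only (A), dCas9 only (C) and neither (N).

Second, I will separately measure the probability of spontaneous loss for polymerase (r) and for dCas9 with each guide (d).

Third, I will chase, quench and unzip, keeping chase time and GreB the same throughout. U is the fraction with polymerase more than 60 base pairs upstream of the target. F is the fraction that is bare or has polymerase downstream. A polymerase that removes dCas9 but stalls counts as removal without read-through.

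Fourth, I will subtract the tethers that look like read-through although no collision happened:

c = 1 − U/[(A + B)(1 − r)]

q = c(1 − r) + r

Read-through = (F − N − Bqd − Aq − Cd)/[Bc(1 − r)(1 − d)]

I will pilot with about 100 collisions per guide across several chambers, and collect more if the uncertainty is too wide to show that read-through is low. Finally, I will check that a bulk run-off gel agrees. If it does and the values are near zero, all four guides can go into use as they are.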